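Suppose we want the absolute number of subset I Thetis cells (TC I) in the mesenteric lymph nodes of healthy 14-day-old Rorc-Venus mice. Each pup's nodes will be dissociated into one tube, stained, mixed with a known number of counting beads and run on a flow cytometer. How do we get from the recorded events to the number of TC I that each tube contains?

Begin with how an event enters a count. It must pass every gate in the hierarchy, so a cell rejected early can never be recovered further down.

Let N be the number of TC I in the tube and p the fraction with detectable Venus. The conventional hierarchy begins with Venus-positive cells, because RORγt defines the Thetis family. Its result is:

C = p × N

C equals N only when p is 1. That is nearly true for subsets II–IV. In these nodes at this age, however, about 40–50% of cells that are TC I by transcriptome have no Venus signal, so C is little more than half of N.

Could we multiply by a constant? That would assume p is identical in every pup. Because p depends on expression, C can move while N stays still. Nor does RORγt-Cre fate mapping close the gap, since most Venus-negative TC I lack that label too.

We therefore need to remove p from the equation, by building a hierarchy that never asks about RORγt.

1. Take live singlets.
2. Reject other lineages by excluding anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and anything high for Siglec-F.
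3. Retain MHC class II-high cells.
4. Retain NCAM1-positive cells, to distinguish TC I from conventional dendritic cells.
5. Since neural and some stromal cells also carry NCAM1, it makes sense to require CD45 as well.

The beads then convert events to cells:

N = final-gate events × (beads added ÷ beads recorded)

Finally, plot Venus inside this gate. The fraction p is now something measured in each animal, and it no longer decides which cells get counted. For every pup, report N together with the positive fraction p and the negative fraction 1 − p.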